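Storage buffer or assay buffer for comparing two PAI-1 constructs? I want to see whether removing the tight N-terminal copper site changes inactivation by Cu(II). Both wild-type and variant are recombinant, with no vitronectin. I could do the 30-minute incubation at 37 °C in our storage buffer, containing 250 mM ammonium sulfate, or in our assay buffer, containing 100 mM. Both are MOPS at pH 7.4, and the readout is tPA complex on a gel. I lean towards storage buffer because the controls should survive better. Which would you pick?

Pick the 100 mM buffer. High ammonium sulfate masks copper inactivation in both wild-type PAI-1 and the variant lacking that site, so you would be comparing two apparently resistant proteins. Expect a midpoint of around 150 µM total copper at the lower salt, versus upwards of 1 mM in storage buffer. Why the salt does this is still open.

Make up zero and 5–1000 µM CuSO₄, and bring each solution back to pH 7.4 with NaOH. Add protein to 4 µM, making sure both constructs end up at the same 100 mM salt. After exactly 30 minutes, add equimolar tPA. Subtract gel background and divide by each construct's own incubated no-copper signal. Those controls will drop by about a quarter, which is normal. Don't base doses on the tight site's affinity, as that site does not drive inactivation.

Instant recovery after leaving high salt isn't established, so first compare 0, 20, 150 and 1000 µM copper in storage buffer and after dilution, at matched pH and protein concentration. If neither responds, hunt for chelator carryover. If only the diluted protein responds, try diluting just before each run and compare your constructs there.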